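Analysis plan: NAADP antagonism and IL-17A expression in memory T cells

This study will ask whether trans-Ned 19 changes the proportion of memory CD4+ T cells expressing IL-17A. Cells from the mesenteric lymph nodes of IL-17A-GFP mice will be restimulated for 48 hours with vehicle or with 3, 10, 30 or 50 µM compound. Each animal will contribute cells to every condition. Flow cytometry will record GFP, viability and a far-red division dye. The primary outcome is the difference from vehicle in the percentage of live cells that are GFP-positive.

Positivity will be defined separately at each concentration. Trans-Ned 19 can raise GFP-channel background even with UV excitation disabled, so a threshold taken from vehicle cultures could generate a consistent but spurious dose response. Because support for this effect comes from one laboratory, we will measure it locally.

Every run will include memory cells from non-reporter mice in all five conditions, with identical stimulation, exposure, washing and instrument settings. The 99.5th percentile of each control will serve as the threshold solely for reporter cells at the same concentration. The UV laser will remain off, and the viability and division channels will also be examined for compound signal.

As a sensitivity analysis, we will apply the vehicle threshold throughout and calculate (observed − f)/(1 − f), where f is the fraction of same-dose control cells exceeding it. This estimate assumes that true positives lie above the threshold and should approximate the primary result.

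Runs lacking matched controls will be repeated. Division will be reported at each dose, and any increase will require confirmation by ELISA and with BZ194.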